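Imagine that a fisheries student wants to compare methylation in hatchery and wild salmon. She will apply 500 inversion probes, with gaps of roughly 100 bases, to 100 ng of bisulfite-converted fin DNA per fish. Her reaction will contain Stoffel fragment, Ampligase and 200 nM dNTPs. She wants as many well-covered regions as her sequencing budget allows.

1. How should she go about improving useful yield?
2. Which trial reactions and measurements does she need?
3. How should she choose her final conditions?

**Answer 1.** Most people would first add more dNTP and look for a stronger library. However, in Stoffel/Ampligase capture of converted DNA, 500 nM can leave a smaller fraction of reads with inserts than 5–50 nM, and a strong library may consist largely of empty circles. Outcomes differ among laboratories, so she should find out what happens with her salmon DNA, starting from 50 nM and a 16-hour fill at 50 °C.

**Answer 2.** She needs duplicate captures of one DNA pool at 5, 50, 200 and 500 nM, with everything else held constant. After sequencing, she should classify reads with fewer than five bases between the arms as empty. Using equal numbers of reads, she should then calculate insert fraction, unique on-target molecules and regions adequately covered.

**Answer 3.** Coverage matters alongside insert fraction, and 50 nM can cover more targets than 5 nM. If only insert fraction improves at low dNTP, she should try size selection. If every condition is poor, she should redesign the probes. Otherwise, she should take the best level, retaining 200 nM if it does equally well.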